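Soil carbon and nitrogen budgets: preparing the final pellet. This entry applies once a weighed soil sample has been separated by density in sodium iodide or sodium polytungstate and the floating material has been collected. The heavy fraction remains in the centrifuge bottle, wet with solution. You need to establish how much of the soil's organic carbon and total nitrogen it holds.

1. Confirm that the reagent powder contains no measurable C or N, because some will stay in your sample.
2. Aspirate the liquid and leave the pellet unwashed. Rinsing sodium-saturated soil releases organic matter, and three washes can remove roughly a tenth of total soil carbon.
3. Dry to constant mass at about 50 °C, weigh with the salt, and grind everything so that subsamples are representative.
4. Multiply the measured concentration by this salt-inclusive mass and divide by the starting dry soil mass. Salt dilution cancels because both measurements include it.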